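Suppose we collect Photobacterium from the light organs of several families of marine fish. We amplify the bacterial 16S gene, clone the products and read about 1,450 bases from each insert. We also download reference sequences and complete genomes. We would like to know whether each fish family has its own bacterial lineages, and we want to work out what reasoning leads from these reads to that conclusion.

A single pooled tree could show two host specialists where only one bacterium exists. To see why, imagine a genome with divergent 16S copies, A and B. Each clone captures one. If A copies resemble each other across strains, the tree separates A from B. Sampling mostly A in one fish family and B in another then imitates specificity. These differences are real, so chimera screening keeps them and bootstrapping supports them.

It follows that types must be defined where the source strain is known. Align clones and references of at least 1,400 bases with individual genomic copies, and find blocks that differ within strains and recur across them. If each genome's copies cluster together, no filtering is needed.

References also sample single copies, so type them along with the clones. Use the diagnostic positions, as no identity cutoff is established, and set ambiguous cases aside. Keep the type best represented among references, count losses per host, and treat another abundant type separately. In Endozoicomonas, expect to lose about a third. For Photobacterium, you must count for yourself.

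Comparable sequences may still carry little branching information. Realign them with outgroups, for example using MAFFT Q-INS-i. Infer likelihood and Bayesian trees under GTR with gamma rates, and add a parsimony tree. Run 1,000 bootstraps for likelihood and parsimony, and check Bayesian convergence.

A fully resolved unrooted tree with n tips has n − 3 internal splits. If d splits occur in only one of two trees, their relative Robinson–Foulds distance is therefore d/[2(n − 3)]. This can reach about two-thirds after filtering, so interpret only strict-consensus clades, favoring those spanning individuals, sites and studies.

Add short fragments last, removing other types and flagging those without diagnostic sites. A naive Bayesian classifier trained on your clades can assign them at 80% confidence.

Finally, inspect the uncertain effect of pooling by marking type and host on an unfiltered tree. Methods can share biases, and separating symbionts of closely related fishes may require genomes.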